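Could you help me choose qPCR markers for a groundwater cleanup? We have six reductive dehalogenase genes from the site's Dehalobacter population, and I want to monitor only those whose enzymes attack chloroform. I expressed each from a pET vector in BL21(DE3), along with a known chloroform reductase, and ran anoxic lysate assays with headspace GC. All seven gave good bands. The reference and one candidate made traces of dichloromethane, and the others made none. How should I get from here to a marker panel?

A blank assay can mean either that the substrate is wrong or that the enzyme never received its cobalamin and iron-sulfur clusters. Your reference barely works, so dropping five genes now could discard your best marker.

1. Move the reference under trc in DH5α, a host that can give severalfold more activity than BL21(DE3). If you have a strain engineered for iron-sulfur assembly, try that first.
2. Add btuCEDFB on high-copy pRSFDuet. Despite its T7 promoters, it can roughly double activity in DH5α.
3. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Stay anoxic afterward.
4. The evidence for these choices is narrow, so compare both hosts with identical plasmids, and the helper with its empty vector. Score product per amount of cells, using titanium(III) citrate and methyl viologen.
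5. Rescreen all six in the winning system. Purify any negatives and check their cobalt content, treating poorly loaded ones as unresolved.

Then design primers for the confirmed genes.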